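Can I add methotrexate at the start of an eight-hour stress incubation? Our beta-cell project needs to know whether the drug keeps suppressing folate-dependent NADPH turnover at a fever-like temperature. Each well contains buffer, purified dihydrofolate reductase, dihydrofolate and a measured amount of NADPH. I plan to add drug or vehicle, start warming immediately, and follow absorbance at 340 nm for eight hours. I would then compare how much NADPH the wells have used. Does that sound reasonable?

Yes, add it at the start.

Methotrexate timing becomes a problem when you ask whether living, stressed beta cells use folate cycling to supply NADPH. Over hours of stress, they appear to enlarge their NADP+ pool. Continuous methotrexate may prevent that by inhibiting NAD kinase, which would remove the very deficit you hoped to detect. The mechanism is inferred, but the practical remedy there is to keep the full stress and give the drug for only the final hour.

Your wells contain one purified enzyme and cofactor that you supplied. They have no NAD kinase and no way of building a larger pool, so that problem cannot arise. Dosing late would simply let the reaction run uninhibited for seven hours.

Run your drug and vehicle wells side by side. Include matching wells without enzyme, because NADPH and dihydrofolate both decay when warm, and subtract their absorbance change. Compare rates while the reaction is linear, and check that the vehicle wells retain substrate and active enzyme for as long as you compare them.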